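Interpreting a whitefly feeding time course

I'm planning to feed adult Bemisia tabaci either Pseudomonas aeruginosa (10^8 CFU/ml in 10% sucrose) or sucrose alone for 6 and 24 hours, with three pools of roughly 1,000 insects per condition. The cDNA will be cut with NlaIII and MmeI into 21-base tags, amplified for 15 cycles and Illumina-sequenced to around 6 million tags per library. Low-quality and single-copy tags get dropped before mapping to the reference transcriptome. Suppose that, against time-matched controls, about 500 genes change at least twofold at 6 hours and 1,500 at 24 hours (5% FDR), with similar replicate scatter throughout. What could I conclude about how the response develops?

The first consideration is whether sampling depth could distort the comparison. At 6 million tags, a transcript present at 10 per million yields about 60 counts per library, enough to detect a twofold change with three consistent pools. Transcripts near one per million will be poorly measured, and those lacking an NlaIII site will be missed. These limits apply at both times, however. To create a threefold difference in gene number, sensitivity would have to be much worse at 6 hours, which equal depth and similar scatter argue against. Deeper sequencing would probably lengthen both lists without reversing their order.

Ageing and the sucrose diet could also shift expression over a day, but the time-matched controls share those effects, leaving differences attributable to bacterial exposure.

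The supported conclusion is that the transcriptional response is under way by 6 hours and is substantially broader by 24, with about three times as many detectable genes changing at least twofold. This describes whole insects under continued exposure, including any stress or altered feeding the bacteria cause. Comparing gene identities and fold changes between the times will show how much is early change growing past the cutoff and how much is newly recruited.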